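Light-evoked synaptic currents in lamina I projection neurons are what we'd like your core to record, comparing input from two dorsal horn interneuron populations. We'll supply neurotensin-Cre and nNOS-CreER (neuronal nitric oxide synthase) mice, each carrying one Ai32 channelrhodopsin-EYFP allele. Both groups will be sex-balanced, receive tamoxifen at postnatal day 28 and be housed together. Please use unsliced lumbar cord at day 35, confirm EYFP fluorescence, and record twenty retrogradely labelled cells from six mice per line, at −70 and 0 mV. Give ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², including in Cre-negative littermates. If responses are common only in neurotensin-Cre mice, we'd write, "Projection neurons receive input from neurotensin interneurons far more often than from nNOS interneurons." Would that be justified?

Let's think about what else could leave the nNOS recordings silent. Many nNOS interneurons are inhibitory, but recording at both −70 and 0 mV should reveal either kind of input. Cre-negative littermates cover light artefacts, and tamoxifen, sex and housing are matched. Twenty cells from six mice can support a large difference if analysed by animal, and ten seconds between pulses should allow substantial recovery. Your sentence also doesn't claim monosynaptic input.

Unsliced cord scatters blue light, though neurotensin cells lie around inner lamina II and lamina III, so depth alone shouldn't favour them. Still, 1.3 mW/mm² is only around the half-activating intensity for channelrhodopsin, and a hundred micrometres or two of tissue could cut that severalfold. Whether a cell fires within 5 ms will then depend heavily on how much channel it has.

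Both lines carry one Ai32 allele, so they share a promoter, but they don't share a start time. Neurotensin-Cre can switch it on during development, giving weeks of accumulation. In nNOS-CreER mice, expression begins after tamoxifen on day 28, leaving perhaps five or six days once recombination has occurred. Membrane channelrhodopsin can take weeks to build up, particularly in axons. Giving both groups tamoxifen doesn't equalize that.

So the same weak flash could fire neurotensin cells while leaving well-connected nNOS cells below threshold, producing exactly your proposed result. Would EYFP catch that? It shows that protein is present, but visible protein needn't be enough to drive spikes. Even an occasional nNOS response wouldn't show that most cells were recruited. Tamoxifen may also label only part of the nNOS population, whereas constitutive Cre includes cells that expressed neurotensin only transiently.

As planned, then, the result wouldn't justify your sentence. Before the main recordings, I'd make cell-attached recordings from EYFP-positive interneurons in both lines, using this preparation and stimulus, and proceed once both spike with similar reliability. If nNOS cells lag, that means lengthening the interval after tamoxifen or raising the light, with ages kept matched. I'd also check by staining how completely and selectively each line labels its intended population. If recruitment and coverage are comparable and the difference remains, you can write that sentence.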